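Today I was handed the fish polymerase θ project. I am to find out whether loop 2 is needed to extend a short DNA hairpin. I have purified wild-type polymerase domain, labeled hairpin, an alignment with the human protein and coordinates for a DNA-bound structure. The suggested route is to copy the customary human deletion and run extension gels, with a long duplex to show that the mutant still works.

On the structure, that deletion ends on R2448, an arginine touching the primer. Losing this hinge alone could cripple hairpin extension, and I would blame the whole loop. The duplex cannot settle it, since an easy substrate might tolerate either loss.

I also need an interior deletion sparing all contacts, the customary deletion with only R2448 restored, and R2448A in the intact protein. I will titrate everything a thousandfold and compare the enzyme needed for equal extension. If the first two behave like wild type and R2448A is impaired, the hinge explains the defect on this hairpin.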